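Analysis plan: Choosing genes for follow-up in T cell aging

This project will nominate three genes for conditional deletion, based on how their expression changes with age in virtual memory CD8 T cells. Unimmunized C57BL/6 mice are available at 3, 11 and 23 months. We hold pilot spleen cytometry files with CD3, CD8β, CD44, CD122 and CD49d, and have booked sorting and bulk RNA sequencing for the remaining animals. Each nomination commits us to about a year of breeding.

Candidates will be ranked using Ly49− cells. The conventional gate also holds Ly49+ regulatory CD8 cells, which peak at around 10–12 months while Ly49− virtual memory cells keep accumulating. Aging regulatory cells also upregulate NK receptor genes such as *Klrk1*. Pooled libraries could therefore nominate genes that reflect changing proportions or the wrong cell type.

1. We will add anti-Ly49C/F/I/H (14B11) in its own channel, plus Ly49A and Ly49G2 for stricter exclusion. Naive CD8 cells and NK cells will be the negative and positive references.
2. We will gate live singlet CD3+ CD8β+ lymphocytes, then CD44hi cells, then CD122hi CD49dlo cells.
3. We will split that gate by Ly49 and sort both fractions from every mouse into separate libraries. This step matters most, because pooled reads cannot reliably be separated afterward.
4. We will record each animal's Ly49+ fraction, f, and calculate virtual memory frequency as gate frequency × (1 − f). We will also report cells per spleen.
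5. We will stain a fixed aliquot for Helios, expecting strong enrichment among Ly49+ cells. Foxp3 does not identify them. We will call this fraction Treg-enriched, since the identity of its Helios− members is unresolved.
6. We will test age effects within each fraction, allocating extra animals to the oldest group because mice beyond 20 months vary widely.

The pilot files describe only the mixture and will not guide nominations. Later knockout experiments will retain the split, because the subsets have different genetic requirements. For example, only the Ly49− cells appear to need T-bet.

Results from other laboratories are mixed. Before breeding begins, the analyst should check whether the two fractions actually differ in age trend and expression in our colony.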